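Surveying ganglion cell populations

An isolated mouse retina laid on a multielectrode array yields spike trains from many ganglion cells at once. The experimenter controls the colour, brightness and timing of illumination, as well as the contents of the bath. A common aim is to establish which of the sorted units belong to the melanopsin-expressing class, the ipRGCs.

Use two classifiers and accept either, because they detect nearly separate populations. Synaptic blockade with 10 s steps reveals only about a third of putative ipRGCs, probably because weak melanopsin currents cannot trigger spikes unaided. Before adding drugs, therefore, compare melanopsin-high and melanopsin-low steps that excite cones equally and both saturate rods. Require extra firing late in or after the high step, without an equivalent increase at onset. Then apply blockade, which recovers mainly presumed M1 cells. Findings differ among laboratories, so verify both classifiers locally using melanopsin-knockout tissue.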